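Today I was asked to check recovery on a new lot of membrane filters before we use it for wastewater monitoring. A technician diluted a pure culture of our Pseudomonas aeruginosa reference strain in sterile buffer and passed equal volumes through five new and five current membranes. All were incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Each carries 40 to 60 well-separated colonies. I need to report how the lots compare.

The usual approach is to count colonies straight off the membrane, and its flaw is that other organisms in a mixed sample can pass for the target. With effluent, I would include brown-tinged colonies, distrust the purely blue or green ones, and restreak all the candidates directly on the same agar, expecting about a quarter to fail.

That problem needs background flora, though. These filters received one known strain in sterile buffer, so there are no other species for restreaking to remove. It would cost a day and tell me nothing more about recovery. Direct counting is right here.

I will count the colonies on each membrane, whatever their shade, and calculate the mean and spread for each lot. Since the suspension and volumes were the same, relative recovery in percent is 100 × the new lot's mean divided by the current lot's mean. I will report that with its uncertainty and judge it against our normal acceptance limit.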